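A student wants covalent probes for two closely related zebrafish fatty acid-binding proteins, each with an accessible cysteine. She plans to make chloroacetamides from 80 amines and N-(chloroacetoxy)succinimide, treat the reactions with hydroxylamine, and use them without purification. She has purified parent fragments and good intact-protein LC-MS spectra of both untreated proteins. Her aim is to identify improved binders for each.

**1. What must she establish before using the library, and why are her existing spectra insufficient?**

She must find out whether each protein still gives a signal after exposure to hydroxylamine. The quencher stays in the crude mixture and can make a protein's signal disappear, which neither an untreated sample nor a tolerant relative will predict. The mechanism and frequency of this effect are uncertain.

She therefore exposes each protein, under full assay conditions, to DMSO, hydroxylamine alone, and amine-free reaction mixture with and without quenching. She records absolute signal, mass and adducts. A preserved signal permits quenching. A depressed signal means omitting the quench, as long as the unquenched blank leaves mostly unmodified protein. If that blank instead shows heavy additions of about 76 Da, she needs less ester or purified products.

**2. How should she then run the screen?**

She mixes 20 µL of 10 mM amine in DMSO with 20 µL of DMSO holding two equivalents of ester and three of diisopropylethylamine, setting aside DMSO-only and reagent-only wells. After one hour she checks conversion by LC-MS. A tolerant protein receives a separate aliquot, freshly quenched at the tested concentration, while a sensitive one receives untreated mixture. She dilutes the products from a nominal 5 mM to 50 µM with 0.5–1 µM protein in 25 mM HEPES pH 7.5 and 50 mM NaCl, and measures labelling after 24 hours at 4 °C.

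**3. If one protein is screened unquenched, which results can she trust?**

Residual ester is at most the fragment concentration × (ester equivalents − fractional conversion). At 80% conversion, that would be 50 × (2 − 0.8) = 60 µM, so she checks the actual background in reagent-only wells. A hit must give the expected single adduct, exceed its purified parent at equal concentration, and show no multiple labelling. She ranks within each protein and condition, since quenched and unquenched percentages cannot demonstrate selectivity. Finally, she retests purified hits and profiles them competitively in lysate, because reactivity or lipophilicity alone can raise labelling.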